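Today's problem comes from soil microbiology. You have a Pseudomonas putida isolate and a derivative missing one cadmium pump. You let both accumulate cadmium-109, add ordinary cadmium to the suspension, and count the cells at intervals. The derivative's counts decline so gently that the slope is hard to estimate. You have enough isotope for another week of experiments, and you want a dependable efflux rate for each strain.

Most people would first add ten times more cold cadmium, hoping to drive the label out. But the cells take that cadmium up. Near their limit of tolerance, the surplus may inhibit them and compete with internal label for the remaining pumps. Your slope can become shallower, perhaps by more than a third.

So begin with growth. Find the concentration that halves it, the IC50, separately for each strain, because losing pumps can shift it more than a hundredfold. Set your first chase around one tenth of that, still greatly exceeding the tracer. This is the choice that matters most.

Does a gentle chase let label back in? It can. Take the uptake constant Km, tracer concentration L and chase concentration U. The share of tracer uptake that survives is (Km + L)/(Km + L + U). If U merely equals Km and L is tiny, half survives, and you are measuring net loss. Run a chelator such as EDTA in parallel to curb uptake without supplying metal, though it will not always speed release.

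Next, find out what the cells contain. Your counter is blind to cold cadmium, so take ICP-MS samples before and after every chase. A companion culture loaded with an enriched stable isotope reveals retained label and total metal together.

Now fit C(t) = C0 × exp(−kt). Your initial rate is k times C0, but an intercept above the real load exaggerates it. Compare k and the retained fraction too, with an unchased control beside them.

Repeat across several doses. Slower release with soaring cadmium means overload, so step down. It does not prove that less cadmium is leaving, because you see only the labeled share of the outflow.

This advice rests on sparse zinc data from one species, with inhibition, dilution and surface binding never separated. A strain with plenty of export capacity may not slow at all.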